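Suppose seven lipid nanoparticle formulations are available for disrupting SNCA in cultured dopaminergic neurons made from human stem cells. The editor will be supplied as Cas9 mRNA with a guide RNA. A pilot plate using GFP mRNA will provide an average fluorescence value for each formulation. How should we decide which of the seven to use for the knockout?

A fluorescence value arises as cells take up GFP mRNA and translate it, so it reflects expression per cell. An editing value comes from the DNA of survivors, and reflects what share received enough Cas9 and guide. Both cargo and readout differ, so nothing forces the rankings to agree.

In these neurons they can indeed disagree, with a severalfold brighter particle editing less than half as well. Cargo handling, patchy uptake or loss of heavily loaded cells might be responsible, but none is an established cause.

It follows that we must measure editing while varying only the formulation. Give all seven Cas9 mRNA and the same chemically modified guide, 1:1 by mass, at 125 ng total RNA per 20,000 cells in 100 µL, in triplicate. Since edits accumulate slowly, sequence SNCA at two weeks, and record survival.

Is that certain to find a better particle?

No. The brightest may win anyway, and how often it loses is unknown. But the comparison measures what you need, whatever the mechanism. Select the strongest editor with acceptable survival, and confirm it with new particles and cells before stocking up.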